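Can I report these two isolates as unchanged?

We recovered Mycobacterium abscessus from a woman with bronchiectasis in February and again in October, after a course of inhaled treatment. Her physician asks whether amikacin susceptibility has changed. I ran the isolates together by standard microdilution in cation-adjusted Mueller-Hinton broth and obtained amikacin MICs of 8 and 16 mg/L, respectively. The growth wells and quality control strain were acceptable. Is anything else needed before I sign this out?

Yes, you can report no meaningful change, and nothing further is needed. A flat broth result in this species is misleading when the drug is durlobactam, because resistance from PonA1 loss can be large on agar and barely visible in liquid. That situation calls for retesting by agar dilution.

You measured amikacin, which acts on the ribosome and whose usual acquired high-level resistance shows clearly in broth. Your controls passed, and a single doubling is within normal assay variation. Report both MICs and interpret them with your usual amikacin breakpoints.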